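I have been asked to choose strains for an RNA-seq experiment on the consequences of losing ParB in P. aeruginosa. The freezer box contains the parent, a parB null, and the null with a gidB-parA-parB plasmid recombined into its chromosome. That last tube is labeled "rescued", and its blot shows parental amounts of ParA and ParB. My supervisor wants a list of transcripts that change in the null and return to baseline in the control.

A list made straight from these tubes could discard real consequences of the mutation, because my control may still be defective. Such integrants can keep making anucleate cells and moving poorly despite normal-looking ParA and ParB bands. The evidence for that is narrow and does not cover transcripts, so I need to examine ours.

What I really need is a strain with the native locus restored. I will select a second crossover using sacB, rebuilding the construct if necessary. PCR and sequencing must show that no vector, duplication or null allele remains.

Before extracting RNA, I will compare all four strains in the medium and growth phase planned for harvest. I will count anucleate cells, at least 5,000 total cells for any strain I call rescued, and run separate swimming and swarming plates.

If the revertant recovers, it becomes the control. Even then, I should attribute transcript changes to the replaced region, since the null also loses ParA. A partial deletion retaining ParB's first 90 residues should preserve ParA and help separate those effects.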